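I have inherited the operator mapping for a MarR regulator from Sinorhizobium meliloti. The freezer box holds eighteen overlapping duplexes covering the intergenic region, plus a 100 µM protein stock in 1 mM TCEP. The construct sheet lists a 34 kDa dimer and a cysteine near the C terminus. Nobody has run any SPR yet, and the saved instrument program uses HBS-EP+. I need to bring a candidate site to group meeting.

The cysteine decides my buffer. Diluting the stock to 100 nM leaves just 1 µM TCEP, which I cannot trust to protect it. If dimers become joined by disulfides, their added mass could make all eighteen duplexes look positive. I don't know how common that is, since the evidence is limited to one protein, but prevention is cheap. I will put fresh 1 mM DTT into the HBS-EP+ before priming and make my dilutions from that bottle.

I will use 10, 100 and 1,000 nM so that I don't miss a weak site, and add an unrelated duplex. My one-dimer ceiling is captured DNA response × (34 kDa/probe mass in kDa) × 0.78. Late, reference-subtracted signals well beyond that would make me suspect multimers or multiple sites.

Should the whole set light up anyway, I will pre-reduce an aliquot and repeat before touching concentration, salt or competitor. Mass photometry with and without reductant would show whether larger species come apart. Once I have selective hits, I can trim and align them for the meeting.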